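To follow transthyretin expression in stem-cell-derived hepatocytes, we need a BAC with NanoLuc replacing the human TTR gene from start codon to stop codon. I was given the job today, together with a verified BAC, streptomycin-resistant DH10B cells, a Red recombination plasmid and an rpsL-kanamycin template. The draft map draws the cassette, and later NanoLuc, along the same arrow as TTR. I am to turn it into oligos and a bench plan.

The cassette's arrow has to be reversed. At TTR, inserting it along the gene fails to give a stable intermediate, whereas inserting it against the gene works. Its separate promoter and eventual removal offer no protection while E. coli is replicating that BAC. Transcription into adjacent DNA might be responsible, but this is unproven and success rates are unknown. For an unfamiliar locus I would try both ways.

Taking the cassette's promoter end as its beginning, I will order these oligos, written 5′ to 3′. The forward oligo joins the 50 sense bases before TTR's start codon to the reverse complement of the cassette's final 24 bases. The reverse oligo joins the reverse complement of the 50 bases after the stop codon to the cassette's initial 24.

After PCR across each junction and a pulsed-field digest, I will retransform fresh DH10B, selecting for backbone and cassette, and confirm the digest and streptomycin sensitivity after regrowth. With Red restored, NanoLuc goes in along TTR's direction under streptomycin selection. Then I will retransform, digest and sequence.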